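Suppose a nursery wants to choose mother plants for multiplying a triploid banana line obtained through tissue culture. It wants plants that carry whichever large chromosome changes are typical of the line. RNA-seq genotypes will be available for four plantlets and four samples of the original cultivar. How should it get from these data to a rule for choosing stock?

Begin with what is sampled. Each library comes from one piece of one plantlet. Both plantlets and organs can differ in large allele losses, a fact established for one chromosome in one triploid banana line.

Let a fraction p of plantlets show a loss in the sampled organ. With n independent plantlets and perfect calling, all show it with probability p^n, while at least one shows it with probability 1 − (1 − p)^n. For p = 0.9 and n = 4, these are about 0.66 and 0.9999. A shared-variant list would therefore miss the typical change about a third of the time, and adding replicates would make that worse.

Discovery must accordingly accept a single carrier. Take well-covered sites heterozygous throughout the original cultivar, plot those that become homozygous in each plantlet, and keep blocks spanning neighboring genes.

Four plantlets estimate p poorly, and RNA confuses silencing with loss. So count carriers in root DNA from about 50 plantlets, and examine leaves, stem, rhizome and roots in three, with parental controls. Choose mothers carrying the predominant confirmed loss, testing their shoot tissue before multiplying them.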